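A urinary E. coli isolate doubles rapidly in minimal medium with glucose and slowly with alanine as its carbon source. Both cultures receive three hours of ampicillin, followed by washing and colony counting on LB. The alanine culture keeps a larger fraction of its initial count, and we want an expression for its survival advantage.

Colonies equal survivors times plating recovery. Rich agar may undercount wall-damaged, fast-grown survivors roughly fiftyfold while sparing slow-grown ones, multiplying the apparent advantage accordingly. That size is not established generally.

Instead, dilute washed cells tenfold to extinction, in replicate, in their own drug-free medium, and await full regrowth. At λ survivors per mL, wells holding v mL of sample grow with probability 1 − exp(−λv). With p of n positive per dilution, maximizing likelihood gives Σ[pv/(1 − exp(−λv))] = Σnv. Divide this most probable number, λ, by its pretreatment value, compare cultures, and validate plates separately for each.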